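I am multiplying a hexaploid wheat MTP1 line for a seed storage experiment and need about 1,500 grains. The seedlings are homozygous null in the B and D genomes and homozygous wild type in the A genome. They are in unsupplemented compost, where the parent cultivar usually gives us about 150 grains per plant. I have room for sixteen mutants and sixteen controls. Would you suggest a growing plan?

The usual choice is to leave them in compost and let them self, and that is right here. Zinc from ordinary compost sterilises wheat flowers when every MTP1 copy is lost, because the stem nodes stop holding back the surplus. Such plants need washed roots, sand and perlite, and a feed with about 0.005 µM zinc. Yours retain both A-genome alleles, and even one functional allele is enough for fertility in compost. Selfing will also keep that locus wild type.

At your usual yield, the requirement is 1,500 ÷ 150 = 10 plants. Growing all sixteen gives a sensible allowance for losses and smaller ears.

Randomise mutants and controls across the bench, and water and feed them as you normally would. Bag ears before flowering if stray pollen is a concern, and look over seed set during grain filling. Harvest when fully ripe, then dry and thresh both genotypes in the same way. Measure moisture and germination before storage so that you know each lot's starting condition.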